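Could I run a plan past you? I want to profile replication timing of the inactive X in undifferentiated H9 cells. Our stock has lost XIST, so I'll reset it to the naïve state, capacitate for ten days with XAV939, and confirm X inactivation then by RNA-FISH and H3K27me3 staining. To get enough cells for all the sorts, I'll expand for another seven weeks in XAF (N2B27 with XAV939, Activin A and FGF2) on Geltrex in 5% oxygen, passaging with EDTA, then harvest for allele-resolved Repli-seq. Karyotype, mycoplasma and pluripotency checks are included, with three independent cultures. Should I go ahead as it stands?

Your readout will be the average timing of each parental X across the cells you harvest, so what matters is whether one haplotype represents an inactive X on that day. H9 has enough heterozygous sites to resolve broad replication domains, and your karyotyping should catch X loss or gain after resetting. Neither worries me much.

Which X gets silenced matters more. If cells chose differently, each haplotype would blend early and late replication, even with a perfect XIST cloud in every nucleus. Reset cells often preferentially silence their former inactive X again, which works in your favour, although your staining cannot establish that.

The larger concern is the seven weeks after your confirmation. XAF holds cells in a primed-like state, the sort of state in which your stock lost XIST originally. Resetting restores XIST expression, but gives no assurance that it will persist through another ten or so passages. Low oxygen and gentle passaging may help without preventing erosion. Cells that lose XIST can reactivate parts of the chromosome, shift those regions earlier and possibly outgrow their neighbours. You could then mistake eroded domains for normal features of the inactive X. Karyotype and pluripotency checks would still pass, and all three cultures could agree because erosion tends to affect the same regions.

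I wouldn't go ahead unchanged. Erosion is a risk rather than a certainty, but I am fairly sure it is too large to leave unmeasured. Keep the reset and capacitation, with two changes. First, start with more cells and harvest as soon as the sorts allow, ideally within two or three weeks, pooling fixed cells within each replicate if necessary. Second, validate each culture at harvest, repeating XIST FISH and H3K27me3 staining alongside allelic expression of several normally silenced genes, which also tests whether one haplotype is consistently inactive. Sequence only the cultures that pass at that point.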